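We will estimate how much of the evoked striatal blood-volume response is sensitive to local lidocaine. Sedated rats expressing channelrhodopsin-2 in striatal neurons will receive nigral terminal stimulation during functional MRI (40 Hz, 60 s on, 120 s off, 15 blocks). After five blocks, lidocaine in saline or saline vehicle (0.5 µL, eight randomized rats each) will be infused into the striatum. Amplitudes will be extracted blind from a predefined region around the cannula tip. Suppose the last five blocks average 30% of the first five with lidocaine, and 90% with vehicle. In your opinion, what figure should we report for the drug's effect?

Let's first separate the drug from everything else. Vehicle animals retain 90% of their response, which captures infusion, sedation drift and repeated stimulation together. Without drug action we would expect 90% in the lidocaine group too, but we see 30%. The surviving fraction is 30/90, or one third.

Could washout distort that? Each block takes three minutes, so the last five fall about 15–30 minutes after infusion, plus any pause. Lidocaine acts for tens of minutes, so some recovery is possible. That would make the peak effect larger without invalidating our figure for this window, and the individual blocks will show it.

Could lidocaine act directly on vessels? It can alter tone, but removing two thirds of the response that way would require a major loss of reactivity. Blocking antidromic spikes and local firing is much likelier, and either route counts as lidocaine sensitivity.

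We should report a vehicle-adjusted reduction of about 67%, calculated as 1 − 0.30/0.90, for the region around the cannula during the last five blocks. The 60-percentage-point gap describes the same data relative to the original baseline. We should not call the remaining third non-neuronal, since the block may be incomplete.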